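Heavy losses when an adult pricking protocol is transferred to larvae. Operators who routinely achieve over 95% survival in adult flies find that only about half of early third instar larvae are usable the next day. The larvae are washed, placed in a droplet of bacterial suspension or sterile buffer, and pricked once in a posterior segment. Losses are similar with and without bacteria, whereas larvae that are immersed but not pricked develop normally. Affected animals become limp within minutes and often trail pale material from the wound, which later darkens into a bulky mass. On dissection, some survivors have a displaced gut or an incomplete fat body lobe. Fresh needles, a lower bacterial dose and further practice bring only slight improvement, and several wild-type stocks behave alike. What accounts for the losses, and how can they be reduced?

The larvae are most likely losing hemolymph and organs through the wound. Unlike the rigid adult thorax, a larva is a soft, pressurized tube, and in an aqueous droplet gut and fat body regularly burst out, even with a fine needle in skilled hands. This explains the limpness, the pale material that later melanizes, and the dissection findings.

Start by pricking under mineral oil, which helps keep the organs inside. Dip washed larvae briefly in bacterial suspension, piloting the dose, then move them into 50 µl of oil on about eight stacked parafilm sheets. The coating still infects. Controls go directly into clean oil. After pricking, keep every group in oil on ice for ten minutes, which probably limits contractions while the wound seals, then move them to firm, moist food.

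Keep the hole small too. Use tungsten with a tip of about 1 µm, or failing that pulled glass or a 0.1 mm minutien pin. Steady each larva with a brush, without squeezing. Enter abdominal segment 7 or 8 laterally at a shallow angle, avoiding the heart and main tracheal trunks, advance only until the tip passes through, and withdraw along the same line. Going deeper widens the hole and can puncture the gut.

How much yield you will gain is uncertain, so compare the old and finer needles, each in the droplet and in oil, using about 30 identically chilled larvae per group. Score extrusion at ten minutes and survival at 24 hours, aiming for at least 80 to 90%. If extrusion continues, check that oil covers the site, then check depth. Continued deaths without extrusion suggest gut puncture, which you can check by feeding blue dye beforehand and looking for leakage into the body. Keep animals with a small, discrete melanized spot and no protruding tissue, record exclusions, and plate a few homogenates to recheck the dose.

If larvae roll, first chill batches of about ten on an agar plate over ice for two to five minutes. If losses persist, use fine glass microinjection, or oral infection with Ecc15 if the question allows a different route.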